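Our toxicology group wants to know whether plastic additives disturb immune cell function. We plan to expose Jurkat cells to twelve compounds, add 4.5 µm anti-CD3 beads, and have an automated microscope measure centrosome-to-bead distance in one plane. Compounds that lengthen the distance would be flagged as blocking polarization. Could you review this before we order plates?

Replace the beads with flat glass. Jurkat cells can readily ingest them, leaving bead and centrosome close without a surface synapse, so an additive that only blocks ingestion could be flagged.

Order glass-bottomed plates, coat them with anti-mouse IgG, and add cells preincubated with mouse anti-CD3. Fix after 15 minutes at 37°C, stain, and acquire z-stacks. Score centrosomes lying both centrally and against the glass in xz and yz.

How often ingestion occurs is uncertain. Keep beads only if membrane-stained stacks show it is rare across your treatments.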